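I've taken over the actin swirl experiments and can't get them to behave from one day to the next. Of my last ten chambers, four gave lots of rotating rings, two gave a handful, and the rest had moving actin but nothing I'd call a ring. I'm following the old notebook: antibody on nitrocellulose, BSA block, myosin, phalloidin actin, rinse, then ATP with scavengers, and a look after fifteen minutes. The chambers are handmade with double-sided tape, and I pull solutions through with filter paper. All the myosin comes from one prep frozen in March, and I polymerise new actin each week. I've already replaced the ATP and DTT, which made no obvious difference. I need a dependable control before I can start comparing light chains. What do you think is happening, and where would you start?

My best bet is that the amount of actin left on the surface varies. Rings form best at moderate density: sparse filaments rarely meet, while crowding delays and suppresses rings, apparently by stabilising streams aligned by the loading flow. Differences in loading and rinsing could give exactly this spread. I'd consider three causes, in this order:

1. Actin density depends on the rinse. Tape channels vary, wicking speed is uncontrolled, and more filaments detach when ATP arrives. Cut channels to a template and fix the volumes and timings. Keep the rinse before ATP, since actin left in solution can sustain streams.

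2. Filament length changes with batch, age and pipetting. Polymerise at a fixed concentration with equimolar phalloidin, use it at a consistent age and handle it with cut tips. Image a diluted sample of each batch.

3. Active motor density varies with the surface. Gliding tolerates this better than ring formation is likely to. Use freshly coated coverslips, one antibody lot and a newly thawed myosin aliquot. Simple ageing of the March prep would more likely give a steady decline.

Start with one afternoon using a single actin batch, myosin aliquot and coverslip batch. Run duplicate chambers at roughly 0.5, 1, 2.5 and 5 µM actin, bound and rinsed before ATP, plus two at the notebook concentration. Label about 0.5% of filaments, and get density by dividing the labelled count by both area and labelled fraction. Roughly 15 filaments/µm² is a starting target, though your motor's optimum may differ. Include ATP regeneration and seal the chambers. Record the surface just after ATP, then at 15, 30 and 60 minutes, since fifteen may be too early with crowded actin or a slow myosin. Count rings in five preset fields.

If ring number follows surface actin density, adopt a concentration in the middle of the successful range. Persistent streams call for less actin and a check of the rinse, while filaments circling independently call for more. If duplicates agree but weeks differ, look at filament length. If similarly covered chambers differ, especially in speed or track curvature, titrate the myosin twofold either way. Many stuck filaments would justify removing dead heads by spinning with actin and ATP.

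Once the control works on three separate days, run it beside every light chain comparison.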